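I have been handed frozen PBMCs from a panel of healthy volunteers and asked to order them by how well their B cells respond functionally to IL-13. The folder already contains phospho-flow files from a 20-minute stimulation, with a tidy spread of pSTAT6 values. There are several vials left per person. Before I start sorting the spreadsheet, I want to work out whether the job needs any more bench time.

I do need another experiment. People express differing amounts of a short-tailed IL-13Rα1 isoform that lets STAT6 become phosphorylated but suppresses later gene induction, so my brightest samples could include poor responders. I will negatively select B cells and culture each person's cells with and without 20 ng/mL IL-13 for about 24 hours. My ranking score will be the CD23-positive percentage of live B cells in the treated well minus that in the untreated well. Both wells must be harvested together, since baseline CD23 drops in culture. The phospho-flow values can go in a supporting column.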